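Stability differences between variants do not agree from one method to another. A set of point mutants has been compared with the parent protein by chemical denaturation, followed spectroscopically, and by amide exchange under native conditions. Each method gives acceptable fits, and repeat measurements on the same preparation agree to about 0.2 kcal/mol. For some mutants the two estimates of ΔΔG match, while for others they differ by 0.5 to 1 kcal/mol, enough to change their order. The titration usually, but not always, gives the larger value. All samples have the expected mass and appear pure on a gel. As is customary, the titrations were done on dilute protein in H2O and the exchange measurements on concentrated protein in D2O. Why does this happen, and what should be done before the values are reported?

Most likely the two methods are not measuring the same equilibrium under the same conditions. Repeats on one preparation show precision but cannot reveal that bias. I would check these causes in order:

1. Some amides exchange through local openings, which miss part of a mutation's global effect and usually give a smaller ΔΔG. Recalculate using only the few most protected core amides, matched across variants.

2. The titration analysis may be biased by long extrapolation or an intermediate, even when fits look good. Compare m-values, use a shared value if justified, and check that CD and fluorescence curves coincide. CD sees every helix, so stabilizing a labile one may inflate a two-state ΔΔG while barely slowing core exchange. Check whether the mutations with larger titration gains lie in such helices and protect nearby amides more than the core.

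3. Solvent and concentration differ. D2O often stabilizes proteins, and self-association can add protection, neither necessarily equally across mutants. Titrate in D2O at matching temperature, buffer and pD, and repeat exchange at a fivefold lower concentration.

4. Destabilized mutants may leave the EX2 regime, in which refolding outpaces exchange, invalidating the free energy calculation. Rates should rise tenfold per pH unit if stability is unchanged.

Do the reanalysis first, then test the parent, one agreeing mutant and the two worst, ideally from fresh preparations. Correct for proline isomerization if a mutation involves proline.

Report both sets with their conditions and propagated errors, without averaging them. If 0.2 kcal/mol is the error on each ΔG, a 0.5 gap between methods is within noise. Leave variants unranked where disagreement persists.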